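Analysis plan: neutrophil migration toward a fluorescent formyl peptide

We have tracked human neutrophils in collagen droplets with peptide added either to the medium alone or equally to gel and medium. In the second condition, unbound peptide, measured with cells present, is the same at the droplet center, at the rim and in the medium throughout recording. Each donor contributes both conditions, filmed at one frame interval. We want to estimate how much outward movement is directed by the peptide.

Subtracting an equal-addition control can remove real chemotaxis when that control retains a weak gradient, as might happen if collagen adsorbs attractant. Here the free peptide has been verified as uniform, so the usual subtraction is appropriate.

We will calculate outward velocity, v, as the mean change in distance from the droplet center divided by the frame interval. For each donor, chemotaxis will be v(medium only) − v(both compartments), using the same time window. We will report the mean difference with its confidence interval across donors.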